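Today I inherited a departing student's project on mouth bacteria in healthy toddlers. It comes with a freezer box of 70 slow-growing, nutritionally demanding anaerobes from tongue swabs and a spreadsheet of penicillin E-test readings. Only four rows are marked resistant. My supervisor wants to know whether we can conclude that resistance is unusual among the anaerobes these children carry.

Each reading arose when someone judged where the edge of growth met a strip releasing penicillin into agar. With fastidious anaerobes, that value tends to fall below the agar dilution value, so resistant isolates can be logged as susceptible. Hazy edges or slow growth might explain this, but neither is proven. My four could represent only half the resistance, though that proportion is very uncertain. I'll put all 66 "susceptible" isolates through agar dilution alongside the four, keeping the breakpoint unchanged. Only that count can justify calling resistance unusual.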